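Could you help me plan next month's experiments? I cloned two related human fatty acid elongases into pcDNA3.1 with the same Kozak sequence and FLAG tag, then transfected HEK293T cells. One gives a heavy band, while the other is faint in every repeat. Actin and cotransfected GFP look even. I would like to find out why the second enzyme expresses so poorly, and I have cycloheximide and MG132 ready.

Leave the inhibitors in the freezer until you have tried a second vector. A backbone can hold back one coding sequence far more than its relative, so sharing pcDNA3.1 does not cancel its influence. It could explain almost your entire gap, and actin, GFP and repeats would all look normal.

1. Find a vector whose sequence differs between promoter and start codon, giving a different 5′ untranslated region. Move both elongases into it, preserving the tag and Kozak sequence.
2. Transfect all four constructs side by side, using two preparations of each plasmid.
3. Blot lysate dilutions so that heavy and faint bands are both quantifiable, and normalize FLAG to actin.
4. Calculate R = weak elongase / strong elongase within each vector, and compare across experiments.

If R shifts, report that relative expression depends on the vector. If it approaches one, neither enzyme should be called inherently poorly expressed. If the gap holds, mRNA measurements and your chase become worthwhile. The evidence for this effect is too narrow to give you odds, so let these four constructs decide.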